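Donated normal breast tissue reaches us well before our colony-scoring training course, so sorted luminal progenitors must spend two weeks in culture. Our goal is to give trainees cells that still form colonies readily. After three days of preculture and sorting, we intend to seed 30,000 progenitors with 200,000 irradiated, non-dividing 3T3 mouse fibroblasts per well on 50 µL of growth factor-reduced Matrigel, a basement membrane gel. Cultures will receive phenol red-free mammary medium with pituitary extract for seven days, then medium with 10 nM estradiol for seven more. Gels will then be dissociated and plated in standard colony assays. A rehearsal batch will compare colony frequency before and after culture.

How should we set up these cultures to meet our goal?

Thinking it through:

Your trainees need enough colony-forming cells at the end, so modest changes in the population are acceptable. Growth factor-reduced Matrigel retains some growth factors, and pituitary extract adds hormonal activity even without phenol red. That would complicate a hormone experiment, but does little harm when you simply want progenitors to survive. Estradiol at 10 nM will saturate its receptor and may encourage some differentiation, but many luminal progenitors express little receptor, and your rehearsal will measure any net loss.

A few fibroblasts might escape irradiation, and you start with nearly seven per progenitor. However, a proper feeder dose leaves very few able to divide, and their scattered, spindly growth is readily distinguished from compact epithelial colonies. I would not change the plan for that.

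Could so many feeders work against you even without dividing? They consume medium, but their numbers will only fall, so regular feeding is the ordinary answer. They also secrete factors that support epithelial progenitors, which is why colony assays use them. If colony frequency holds up or rises, you will therefore be unable to say how much is owed to the fibroblasts and how much to estradiol. Your course does not depend on that distinction, since a colony is equally useful for scoring practice whichever signal sustained its founding cell.

Feeders that survive dissociation could inflate your cell count and make the final frequency look lower than it is. Even so, the rehearsal passes through the same culture and dissociation as the course batch, so it will show how much suspension gives a countable dish.

Set up the cultures as you propose, keeping the feeders and the medium sequence, and use the rehearsal to choose the plating density. I am reasonably confident that your trainees will have plenty of colonies to score.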